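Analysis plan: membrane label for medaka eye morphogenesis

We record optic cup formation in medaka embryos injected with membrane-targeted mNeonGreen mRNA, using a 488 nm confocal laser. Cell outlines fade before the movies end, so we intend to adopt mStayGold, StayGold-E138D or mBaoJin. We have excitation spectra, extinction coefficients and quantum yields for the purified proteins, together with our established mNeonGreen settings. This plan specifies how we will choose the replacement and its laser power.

Power will be set from brightness measured in the embryos against a red reference. Purified-protein values leave out how much protein folds, matures and persists in the animal, and even a cautiously discounted estimate can call for half the power actually needed.

In day-old zebrafish expressing membrane-targeted, codon-optimised mRNA, mStayGold only matches mNeonGreen at 488 nm, E138D is about half as bright, and mBaoJin is also dimmer. Their advantage is slower bleaching. These benchmarks come from one confocal system and the cause of the shortfall is unestablished, so we will measure each monomer afresh in medaka.

1. All three candidates and mNeonGreen will receive the same membrane tag and codon optimisation.
2. Each mRNA will be co-injected at the one-cell stage with equally tagged mScarlet3 mRNA to control for injection variability. We will start with the zebrafish dose of about 40 pg each and check that medaka tolerate it.
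3. About 20 embryos per construct will be imaged, three fields each, with identical settings at our experimental stage and temperature.
4. We will subtract each channel's laser-off background, divide mean green by mean red intensity, and average within each embryo. Constructs will be compared using Kruskal–Wallis and Dunn's tests.
5. Relative brightness, B, will be the candidate's mean ratio divided by that of mNeonGreen, or 1 if they are indistinguishable. Below saturation, the new power is the mNeonGreen power divided by B.
6. We will confirm that this power restores our usual raw signal and outline quality.
7. We will record several hundred frames in triplicate at several powers and normalise to starting intensity. Bleaching will be compared at matched initial signal, because equal power flatters dim proteins. Power after the objective and scanned area will be logged, since quartering the area quadruples average irradiance.

We will adopt the protein that keeps outlines usable longest while development remains normal.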